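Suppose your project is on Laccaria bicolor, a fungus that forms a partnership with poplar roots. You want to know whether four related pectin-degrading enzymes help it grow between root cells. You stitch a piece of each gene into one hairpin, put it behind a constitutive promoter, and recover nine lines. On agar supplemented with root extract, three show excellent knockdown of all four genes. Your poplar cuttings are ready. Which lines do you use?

Put all nine on poplar, and choose afterward. A constitutive promoter does not guarantee constant knockdown. In living tissue, a gene that was silenced on agar may escape or even exceed wild type, and extract is an unreliable stand-in for a root. You could see normal colonization and dismiss enzymes that were there all along. This behavior is known from only a few pathogens, so your root samples will tell you whether it applies here.

Start with a wild-type time course, and pick early and established stages that catch every target's induction. At those stages, harvest roots colonized by each candidate, wild type and an empty-vector strain, with at least three biological replicates. Assay all targets and untargeted paralogs using primers outside the hairpin.

Subtract the mean Cq of stable, fungus-specific references from each target Cq. Then subtract wild type's value from roots of the same stage. That gives ΔΔCq, and with near-perfect efficiency, expression is 2^(−ΔΔCq).

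Now rank gene by gene, because an average can conceal an overshoot. Keep several independent lines. If a gene escapes in all nine, rebuild or leave it out of your claim.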